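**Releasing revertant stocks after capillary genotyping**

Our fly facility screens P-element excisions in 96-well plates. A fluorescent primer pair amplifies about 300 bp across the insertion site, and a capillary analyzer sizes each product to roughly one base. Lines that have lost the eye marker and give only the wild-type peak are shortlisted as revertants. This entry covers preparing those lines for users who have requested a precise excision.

1. Mark shortlisted lines as provisional. However accurate its sizing, the analyzer sees only what lies between the primers, and an element-free line can harbor an indel of a few bases 1–2 kb away.
2. Prepare homozygous DNA to avoid mixed reads. For lethal stocks, use a GFP balancer and pick nonfluorescent embryos.
3. Tile the promoter, the full transcription unit and a minimum of 2 kb per flank with overlapping products, and sequence them all. This added coverage is the essential safeguard.
4. Process the parental insertion line, background strain and sibling alleles in parallel, because a database reference cannot show which variants were already present.
5. Repeat the PCR for each line-specific variant to exclude artifacts. Withhold confirmed carriers from use as controls, even if the change is non-coding, but keep them as possible alleles.
6. State the sequenced interval on the release sheet. Evidence for remote lesions is limited, and some could lie farther out. Check any unexplained phenotype over a spanning deficiency before attributing it to another locus.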